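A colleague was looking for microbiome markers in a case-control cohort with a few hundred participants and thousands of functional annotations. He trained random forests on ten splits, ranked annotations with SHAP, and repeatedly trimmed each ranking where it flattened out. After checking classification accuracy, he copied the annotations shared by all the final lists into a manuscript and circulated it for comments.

Rerun the selection on the existing splits using averaged Gini importance. For each training set, grow 20 forests with different seeds and validation subsets, take the mean of their normalized importances, and cut at the bend in the sorted values. Then count how many splits select each annotation under each metric.

The manuscript treats accuracy as assurance that the list is sound. Yet equally accurate models can produce very different intersections, since falling below one cutoff is enough for exclusion. Averaged Gini generally repeats its choices better than SHAP, which may leave nothing in common. Reports from elsewhere are mixed, so let the side-by-side counts decide for this cohort.

Using only the last lists is a second weakness. If cases differ sharply from controls, a few annotations carry the prediction while trimming discards other informative ones. Show list size beside median AUC for every round, and consult earlier rounds if the best performer retains very little. Even a more reproducible list is not necessarily truer, and it needs confirmation in new participants.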